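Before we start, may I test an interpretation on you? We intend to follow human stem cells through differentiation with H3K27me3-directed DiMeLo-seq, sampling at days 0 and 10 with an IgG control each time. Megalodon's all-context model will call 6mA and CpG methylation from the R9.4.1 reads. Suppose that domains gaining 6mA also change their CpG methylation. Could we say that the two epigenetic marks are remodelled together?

Most people would ask about nonspecific labelling, but your IgG controls let you assess that at both times.

My concern is that the amount of label changes between samples, while sharing a readout with your outcome. If a label confuses the classifier, probably by pushing signals outside the patterns it knows, a change in labelling can masquerade as a change in outcome. This model's CpG accuracy falls substantially when 6mA is present. Domains gaining 6mA could therefore appear to shift in CpG methylation, in an unknown direction, without really changing. So you couldn't yet claim joint remodelling.

Analyse both days with Nanopolish or nanoHiMe, whose hidden Markov models read CpGs accurately despite 6mA. Keep only calls with log-likelihood ratios at or beyond ±1.5. Measure 6mA in a separate pass, using windows of about 50 bp and a threshold tuned against IgG. Base your claim on whether the CpG change persists in those calls.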